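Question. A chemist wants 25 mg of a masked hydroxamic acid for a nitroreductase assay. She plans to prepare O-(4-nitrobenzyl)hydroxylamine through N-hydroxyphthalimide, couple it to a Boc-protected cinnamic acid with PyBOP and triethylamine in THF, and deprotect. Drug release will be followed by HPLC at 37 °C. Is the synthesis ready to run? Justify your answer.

Model answer. The route introduces the mask as a separate alkoxyamine, so it depends on that reagent remaining intact until coupled. Family resemblance alone cannot guarantee this. The 1-methyl-2-nitroimidazol-5-ylmethyl reagent is unstable, for unknown reasons, and that mask is better installed by treating the protected hydroxamic acid with sodium hydride in cold DMF and then the corresponding chloride.

Such a change is warranted when the particular alkoxyamine cannot support the coupling. Here the mask is nitrobenzyl, whose hydroxylamine is known to couple in about 60–90% yield under the very conditions proposed. Sharing a nitro group with the troublesome reagent does not undo that record. Coupling also guarantees attachment through oxygen, and she should carry out the synthesis as planned.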